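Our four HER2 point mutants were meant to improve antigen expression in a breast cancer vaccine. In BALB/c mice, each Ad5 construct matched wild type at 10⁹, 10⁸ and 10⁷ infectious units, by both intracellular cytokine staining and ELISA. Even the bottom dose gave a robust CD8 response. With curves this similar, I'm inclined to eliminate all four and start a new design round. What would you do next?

An adenoviral dose series mainly changes how many cells are transduced, and at low doses it may barely change how much antigen each one makes. Wild type could therefore keep pace with a better mutant all the way down. That explanation is unproven and the evidence is narrow, but your curves establish a tie only for Ad5 in mice.

I would first make all five antigens as mRNA in lipid nanoparticles. Pilot wild type at 1.5 µg, with an intramuscular prime and boost, aiming for a clear signal well short of the Ad5 response. Then compare the five side by side. Plan on about ten mice each, refined by n ≈ 16(s/log10 F)², where s is the standard deviation of log10 responses and F is the fold gain you care about. Allow extra animals for making four comparisons.

Assay against wild-type HER2 and put confidence intervals on the mutant-to-wild-type ratios. Eliminate mutants whose intervals exclude F here too. Take repeatable winners through a folding check and tumour challenge in your intended vector.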